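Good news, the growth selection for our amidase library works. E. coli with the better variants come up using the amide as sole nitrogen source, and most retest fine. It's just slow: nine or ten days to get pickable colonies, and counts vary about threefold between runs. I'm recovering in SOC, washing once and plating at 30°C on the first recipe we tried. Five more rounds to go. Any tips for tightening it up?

I'd start with the handover from SOC to the plates. Variable nitrogen carryover could explain the counts, and the abrupt move to minimal medium adds lag. After an hour's recovery, wash twice in nitrogen-free salts, then give the cells three to four hours in minimal medium with ammonium, antibiotic and any inducer. Wash twice more and plate a fixed number by OD. Plate dilutions on ammonium too, so you can express hits per viable transformant.

Alongside the next round, test the recipe using your best variant and the parent. Try the amide at 5, 10 and 20 mM, each at 30, 34 and 37°C, with 0.4% glucose (glycerol if glucose represses your promoter), trace elements and thiamine. Add the amide freshly filter-sterilised to cooled agar, since heat can release ammonia. Keep the fastest condition that still separates variant from parent, bearing in mind that more amide relaxes selection on Km and warmth adds selection for stability.

If you're using DH5α or a similar cloning strain, moving to a vigorous prototroph compatible with your vector may save the most time. Pour one batch of thick plates per round, bag them against drying, and include the previous winner as your benchmark. If faster conditions let the parent through, keep the slow ones, as they're already giving you real hits.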